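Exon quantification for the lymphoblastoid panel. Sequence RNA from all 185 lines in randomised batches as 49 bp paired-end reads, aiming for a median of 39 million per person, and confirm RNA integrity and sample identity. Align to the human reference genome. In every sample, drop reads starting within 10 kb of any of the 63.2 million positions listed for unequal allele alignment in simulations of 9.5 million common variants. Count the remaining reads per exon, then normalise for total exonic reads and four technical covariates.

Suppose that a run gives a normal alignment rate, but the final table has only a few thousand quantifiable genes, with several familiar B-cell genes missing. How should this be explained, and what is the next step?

The most likely explanation is that the 10 kb exclusion has discarded most of the usable reads. The missing genes should not be interpreted as unexpressed. Correct the filter and recount from the original alignments, as there is no reason yet to resequence.

Would removing potentially biased reads really cost this much? Removing only those that start at listed positions would be fairly mild, since 63.2 million positions make up about 2% of a 3.1 Gb genome. The window changes the scale completely, because each position now excludes 20 kb. The positions do cluster around variants, but even at roughly 50–100 per cluster there would be about 0.6–1.3 million clusters, or one every 2.5–5 kb on average. Their windows would add up to roughly four to eight times the length of the genome. Only unusually long stretches without a listed position would survive.

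This fits the observations. The alignment rate is normal because it is measured before filtering. Familiar B-cell genes can vanish however strongly they are expressed, because all their exons lie inside excluded regions. The remaining genes are a subset selected by local variation and mappability, and normalisation cannot restore the others.

To confirm, compare exonic read totals before and after filtering in a few samples, calculate the fraction of exonic bases covered by the merged windows, and inspect the missing genes in the unfiltered alignments. They should show ample coverage there.

Then remove only read pairs in which a mate starts exactly at a listed position, applying the same list to all 185 lines. The simulation already identifies the affected read starts, so no surrounding buffer is needed. Recount the exons and recalculate the normalisation. Most reads should be retained, and the table should recover to roughly 12,000–15,000 genes, depending on the expression threshold, including the expected B-cell markers.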